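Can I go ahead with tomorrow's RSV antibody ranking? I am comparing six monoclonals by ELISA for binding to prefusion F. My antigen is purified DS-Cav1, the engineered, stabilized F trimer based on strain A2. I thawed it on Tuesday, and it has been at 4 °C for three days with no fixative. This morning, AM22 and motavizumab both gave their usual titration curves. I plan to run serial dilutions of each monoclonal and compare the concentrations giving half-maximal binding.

The detail that matters is that your antigen is DS-Cav1, whose added disulfide bond and cavity-filling substitutions hold F in the prefusion shape. You can run the ranking as planned.

Three days in a fridge would be a serious concern with unfixed A2 virions. Their wild-type F refolds spontaneously and irreversibly, and hardly any prefusion form remains after that long. Prefusion-specific antibodies then look falsely weak, although motavizumab still binds because it recognizes both conformations. Such particles need a gentle harvest followed by same-day use or prompt, carefully titrated fixation.

Engineered stabilized protein should not follow that timescale, and your normal AM22 curve agrees with this. You have no reason to replace the aliquot or add formaldehyde, which could alter the epitopes you want to compare.

Use the same amount of antigen in every well, run your dilutions in replicate, and include blanks and your usual reference antibodies. Subtract the background, fit each curve, and compare the half-maximal concentrations. You can read the differences as ordinary differences in apparent binding under your assay conditions.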